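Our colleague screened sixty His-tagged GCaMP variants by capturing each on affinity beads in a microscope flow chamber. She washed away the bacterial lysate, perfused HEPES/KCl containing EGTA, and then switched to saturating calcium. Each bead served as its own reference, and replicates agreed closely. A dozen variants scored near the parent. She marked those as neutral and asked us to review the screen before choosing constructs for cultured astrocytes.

The natural first move is to image more beads and tighten the cutoff, but that would only sharpen a measurement made in the wrong solution. Washing removed the lysate's magnesium, and neither perfusate replaced it. At the millimolar level found near the top of the cytosolic range, Mg²⁺ can multiply a GCaMP's calcium-free fluorescence severalfold and leave its ceiling untouched. Susceptibility can differ sharply after one mutation, so the neutral calls are unresolved. Referencing each bead to itself cannot correct this.

She should perfuse four solutions over the parent, the leaders and the near ties: calcium-free and calcium-saturated, each with zero or 1 mM free Mg²⁺. All four need matched pH and ion concentrations calculated for chelation. After subtracting blank-bead background, she should rank on the saturated-to-free ratio in magnesium. Dividing the calcium-free signal with magnesium by that without will show which variants are susceptible.

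Few sensors have been characterized this way, so she should also check the finalists' saturated brightness and compare them in astrocytes using ionomycin and ATP.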